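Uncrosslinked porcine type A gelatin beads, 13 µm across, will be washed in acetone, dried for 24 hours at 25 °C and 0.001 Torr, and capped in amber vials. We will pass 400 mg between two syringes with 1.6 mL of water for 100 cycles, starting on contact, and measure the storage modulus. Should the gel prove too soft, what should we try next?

Heat damage is the usual suspect with a protein, but these beads dry at only 25 °C. More telling is that a brief, fixed treatment begins the moment a powder meets liquid. Drying can change how fast a powder wets, and any work that needs wet particles may then be partly wasted.

High vacuum slows the wetting of these beads even without heat. Because shear joins hydrated surfaces, many of the 100 cycles would probably pass before bonding is possible. The gel would be soft, and you might discard sound beads. Try the following.

1. Compare immediate mixing with a 60-minute rest in water before mixing, in triplicate, keeping cycles, trapped air and bead size equal.
2. If stiffness recovers, hydration was limiting. Keep the rest for this batch and any other vacuum-dried powder.
3. For immediate mixing, air-dry future batches in a thin layer for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity.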